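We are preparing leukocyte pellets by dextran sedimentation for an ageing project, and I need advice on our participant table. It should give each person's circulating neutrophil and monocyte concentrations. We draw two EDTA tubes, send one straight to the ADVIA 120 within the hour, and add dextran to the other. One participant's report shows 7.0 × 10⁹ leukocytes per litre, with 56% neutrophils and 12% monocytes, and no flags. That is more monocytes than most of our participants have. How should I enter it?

An ADVIA differential is produced by staining cells for peroxidase and sorting them by stain intensity and size. Neutrophils stain strongly and monocytes more faintly. When cells have been through dextran or a density gradient, neutrophils give up some myeloperoxidase and can be counted as monocytes, which makes the automated differential of an isolated suspension untrustworthy.

Your report came from the tube that went straight to the instrument. Those cells were fresh and never met the dextran, so that cause is absent. Your table also concerns circulating cells, which is exactly what this tube represents. Use the report as it stands.

1. Confirm the participant's identity, the collection time and the day's quality control, as you would for any blood count.
2. Apply your laboratory's normal review rules for flags and out-of-range values. The dextran work on the other tube creates no need for an extra cytospin or flow panel here.
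3. Multiply the total by the neutrophil fraction: 7.0 × 10⁹ × 0.56 gives 3.92 × 10⁹ per litre.
4. Do the same for monocytes: 7.0 × 10⁹ × 0.12 gives 0.84 × 10⁹ per litre. The instrument's absolute counts should agree apart from rounding.
5. Enter both concentrations with the total and percentages, and label them as automated counts on fresh whole blood.
6. Treat the other participants identically, keeping the delay between collection and analysis short and similar.

Do not reduce the monocyte figure or transfer any of it to the neutrophils simply because it exceeds the others. People vary, and the absolute count should be judged against your laboratory's reference interval in the usual way. If it falls outside that interval, follow the project's normal procedure for an abnormal blood result. For the table you describe, this participant's entries are 3.92 and 0.84 × 10⁹ per litre.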